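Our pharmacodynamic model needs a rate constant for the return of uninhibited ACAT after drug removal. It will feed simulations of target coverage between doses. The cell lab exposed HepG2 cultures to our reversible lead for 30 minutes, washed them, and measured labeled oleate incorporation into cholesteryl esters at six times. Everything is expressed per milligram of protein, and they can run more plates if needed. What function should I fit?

First have the lab remeasure the time course in detergent lysates supplied with saturating cholesterol. Even brief inhibition enriches cholesterol near ACAT, driving live-cell esterification above vehicle after washing. A constant fitted to your present data would confound enzyme recovery with consumption of that store and probably underpredict coverage.

At each time, they should solubilize cells in buffered 2.5% CHAPS with 1 M KCl. They then combine 10 µL with 100 µL mixed micelles (9.3 mM taurocholate, 11.1 mM phosphatidylcholine, 1.8 mM cholesterol). Five minutes on ice is followed by ten at 37°C with about 10 nmol radiolabeled oleoyl-CoA carried on albumin, then extraction, TLC and cholesteryl ester counting.

Define A as background-subtracted product per minute per milligram, divided by the time-matched vehicle value. If the shape supports it, fit A(t) = 1 − (1 − A₀)exp(−kt), where A₀ is the prewash value.

Accept k only if the assay is linear and prewash samples show dose-dependent inhibition, because dilution may weaken some compounds' effects. Treat it as specific to these cells.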